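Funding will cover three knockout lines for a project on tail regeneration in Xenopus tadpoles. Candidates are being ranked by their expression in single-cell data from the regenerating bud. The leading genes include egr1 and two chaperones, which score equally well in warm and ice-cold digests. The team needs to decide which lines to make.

The ranking assumes that counts represent the living bud. Yet each count sums earlier RNA, ongoing normal synthesis, and synthesis provoked by digestion. Cooling need not erase the last term, because heat shock and cold-specific genes can still respond. Agreement therefore cannot validate candidates, though the bias in tadpoles is uncertain.

To isolate recent synthesis, include 10 mM 4-thiouridine in a dark, 30-minute digest, treat with iodoacetamide, and measure T-to-C rates against unlabeled samples. To estimate normal synthesis, label undissociated tadpoles identically and homogenize their buds. Defer knockouts of genes labeled heavily only in digests.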